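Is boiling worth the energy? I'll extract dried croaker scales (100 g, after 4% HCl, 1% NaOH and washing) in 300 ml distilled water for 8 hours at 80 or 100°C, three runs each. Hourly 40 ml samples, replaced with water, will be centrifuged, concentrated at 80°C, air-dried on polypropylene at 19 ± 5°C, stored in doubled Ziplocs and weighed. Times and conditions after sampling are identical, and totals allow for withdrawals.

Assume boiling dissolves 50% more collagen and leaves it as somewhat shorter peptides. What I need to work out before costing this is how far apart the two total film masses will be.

Your balance responds to everything that stays in the supernatant and does not evaporate: protein, retained water and a little salt. Shorter peptides still count. Hydrolysis adds negligible mass, and you have no dialysis or precipitation step in which to lose small fragments, so even a weak or brittle film weighs essentially the same per gram of collagen dissolved.

Could moisture hide the gain? Air-dried gelatin holds roughly 10 to 15% water, and shorter chains may retain a somewhat different amount. But to erase a 50% protein advantage, the 80°C films would need to be about 41% water against 12% in the boiled ones, which would leave them obviously wet. With identical drying and storage, a gap of a few percentage points is more plausible. If boiling dissolved no extra collagen, you would see totals within several percent of each other.

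Residual salts could also narrow the ratio by adding mass to both groups. After demineralization and washing they should be minor, and even a shared background equal to 5% of the 80°C protein mass would only lower the ratio from 1.50 to 1.48.

On your assumption, expect the 100°C total to be about 50% heavier, roughly 1.4 to 1.6 times the 80°C total. Cost it as 15 g of film for every 10 g obtained at 80°C. Boiling pays per gram if it raises your total batch cost by less than about half, provided the shorter chains still make film strong enough for your use.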